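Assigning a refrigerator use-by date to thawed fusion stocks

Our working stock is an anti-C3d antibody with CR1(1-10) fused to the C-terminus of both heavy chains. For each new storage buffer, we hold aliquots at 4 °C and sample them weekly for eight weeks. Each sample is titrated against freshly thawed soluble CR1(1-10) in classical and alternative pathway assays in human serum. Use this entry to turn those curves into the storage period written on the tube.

Base the date on separate potency limits for the two pathways, and require the alternative-pathway potency to stay well above twice that of the monomer. A stock that is merely twice as potent in both assays may already have lost most of its alternative-pathway activity.

1. Calculate R = IC50(monomer) / IC50(fusion) for each pathway at each time point. Use moles of whole protein, same-plate references, identical serum dilution and curves with both plateaus, so that handling differences do not resemble decay.

2. Check the starting material. Expect R near 6 to 12 in the alternative pathway and near 2 in the classical pathway. The extra gain probably comes from both CR1 units gripping clustered C3b, while convertases built on C4b benefit less.

3. Apply provisional limits of 4 to 15 for the alternative pathway and 1 to 3 for the classical pathway. These are judgments allowing for assay noise, and the 6 to 12 range does not describe lot variation. When independent runs of verified lots are available, use each pathway's mean log R plus or minus three standard deviations instead.

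4. Read the ratios together. If the alternative-pathway R drops to 1 to 3, look for clipping on a gel even if the classical result passes. Losing one unit removes paired binding but can leave classical activity within limits.

5. Investigate other failures before blaming storage. Two low ratios suggest overestimated concentration or general inactivation. A high ratio calls for checking the reference, concentration and aggregation, since it need not mean a healthy stock.

6. Confirm any decline by hemolysis, to exclude a fault in one assay. Assign a period no longer than the last time point through which both pathways consistently passed.

7. Establish new baseline ratios if the linker, regulator, serum species or reference changes, because these limits may no longer apply.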